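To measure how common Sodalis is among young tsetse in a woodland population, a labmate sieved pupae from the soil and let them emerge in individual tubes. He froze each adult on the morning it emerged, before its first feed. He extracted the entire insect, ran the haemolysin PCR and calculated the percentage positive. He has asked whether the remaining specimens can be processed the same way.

Keep extracting the entire insect. The abdomen causes trouble in trypanosome surveys of trapped adults, where DNA from blood meals reportedly lasts up to eight days, against one day in heads. Those surveys call for the head plus proboscis, which reveals Sodalis, T. vivax, T. congolense and even T. brucei. These adults never fed, so there is no meal residue, and any Sodalis is their own. He should carry on, verifying negative extracts with a tsetse PCR and using qPCR to catch low-density carriers.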